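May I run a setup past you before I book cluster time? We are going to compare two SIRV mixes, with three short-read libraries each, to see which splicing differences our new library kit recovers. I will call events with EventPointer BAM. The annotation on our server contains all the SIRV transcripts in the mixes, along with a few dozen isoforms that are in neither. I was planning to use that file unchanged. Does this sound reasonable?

The common approach is to give rMATS whatever annotation is at hand and trust the significant list. Its flaw is that unexpressed isoforms become candidates, adding absent structures as well as real events, and a strict P value does not clear out all the false ones. With rMATS, I would ask for a second run using only expressed isoforms and a look at the junctions behind the extra calls.

You are using EventPointer BAM, however, and its true and false call counts hold steady when surplus isoforms are added. Pruning your file would gain you nothing.

Align all six libraries with a splice-aware aligner and the same settings, then sort and index the BAM files. Detect events, define the contrast between mixes, and apply your chosen significance threshold. Score recovery as in any spike-in experiment, checking that each path fits a known transcript and comparing the estimated changes with those expected from the mix proportions. Allow roughly 30 times as long as an rMATS job would need.

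Book the time and use the annotation unchanged.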